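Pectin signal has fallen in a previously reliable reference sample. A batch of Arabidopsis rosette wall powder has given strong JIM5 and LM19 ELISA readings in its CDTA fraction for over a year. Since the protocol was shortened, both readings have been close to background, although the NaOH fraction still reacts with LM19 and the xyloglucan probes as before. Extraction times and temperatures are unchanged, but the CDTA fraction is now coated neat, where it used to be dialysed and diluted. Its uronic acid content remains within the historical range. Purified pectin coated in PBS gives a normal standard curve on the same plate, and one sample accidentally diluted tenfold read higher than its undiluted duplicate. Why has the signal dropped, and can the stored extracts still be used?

The likeliest cause is CDTA carried into the coating step, where it interferes with pectin adsorbing to the plastic. Normal uronic acid shows that the pectin is still extracted, the standard clears the antibodies and plate, and the higher reading on dilution points to an inhibitor being diluted out. The stored extracts should be fine if they have been kept frozen.

You can confirm this and find a working dilution on one plate:

1. Thaw and mix an extract thoroughly, then coat it neat and at 1:5, 1:25, 1:125 and 1:625 in PBS, overnight at 4 °C. Expect the signal to rise, then fall as pectin becomes limiting.
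2. Coat a fixed concentration of purified pectin in both PBS and your CDTA extractant. A loss of signal in the extractant confirms the cause.
3. Include an aliquot dialysed and diluted the old way as your benchmark.

If dilution alone matches the benchmark, you can leave out dialysis. Choose a dilution on the falling part of the curve, where signal tracks pectin content, and match the CDTA concentration across samples and standards.

If recovery is incomplete, or weaker samples cannot stand the dilution, reinstate dialysis. CDTA clears slowly against water alone, so dialyse against sodium chloride or ammonium acetate first. Rerun anything that was coated neat, as those readings cannot be corrected reliably.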